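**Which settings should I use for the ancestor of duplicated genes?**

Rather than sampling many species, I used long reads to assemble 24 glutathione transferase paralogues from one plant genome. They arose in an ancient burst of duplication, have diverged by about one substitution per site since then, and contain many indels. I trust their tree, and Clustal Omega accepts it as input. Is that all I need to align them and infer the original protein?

**Best answer:** For a family like yours, even a correct guide tree can worsen the root with Clustal Omega or PAGAN, despite helping younger nodes. Prefer MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to outperform phylogeny-aware aligners there. Cross-check with PRANK, which does benefit from your tree throughout. Reconstruct both untrimmed alignments on your tree, using marginal inference and likelihood-based indels. Distrust disagreements and overlong ancestors, since separating homologous residues appears worse than overmerging. The evidence is simulation-only, so check root recovery on sequences simulated along your tree.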